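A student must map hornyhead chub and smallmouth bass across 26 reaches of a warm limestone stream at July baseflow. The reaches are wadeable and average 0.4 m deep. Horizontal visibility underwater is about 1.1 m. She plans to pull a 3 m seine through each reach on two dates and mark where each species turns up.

Hazy water lowers fish detection by both seining and snorkeling, while added depth, up to about 0.4 m, helps only snorkeling.

Does her visibility justify seining? No. The net suffers too, and snorkeling can still outperform it near 1 m.

What should she do? She should snorkel slowly upstream on both dates, which often detects such open-water fish two to three times as frequently.

When should she capture fish instead? She should do so when visibility is under 1 m, the water is too shallow, or identification requires specimens.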